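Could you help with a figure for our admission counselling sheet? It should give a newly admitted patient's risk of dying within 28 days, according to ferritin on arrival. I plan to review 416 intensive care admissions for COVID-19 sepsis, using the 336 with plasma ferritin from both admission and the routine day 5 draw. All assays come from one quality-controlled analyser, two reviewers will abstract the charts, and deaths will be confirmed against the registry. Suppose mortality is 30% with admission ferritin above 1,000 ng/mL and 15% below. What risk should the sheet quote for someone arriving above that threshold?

Requiring a day 5 sample means everyone counted survived to day 5, which a new arrival may not. Your 30% therefore applies only to patients still alive and available for that draw. The 80 excluded patients include the earliest deaths, so it probably understates admission risk, although early discharges pull the other way. The gap could be large. For illustration, if 45 of 150 included patients with high ferritin died, along with 25 of 40 excluded ones, the risk would be 37%.

Please don't quote 30% yet. Recalculate 28-day mortality from the registry for everyone with admission ferritin above 1,000 ng/mL, regardless of later sampling, and quote that with its confidence interval.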